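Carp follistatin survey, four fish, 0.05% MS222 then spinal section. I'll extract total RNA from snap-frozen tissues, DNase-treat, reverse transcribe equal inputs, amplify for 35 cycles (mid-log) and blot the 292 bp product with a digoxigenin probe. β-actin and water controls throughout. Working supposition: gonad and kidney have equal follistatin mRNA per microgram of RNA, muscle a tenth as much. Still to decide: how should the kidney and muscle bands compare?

From the fish's side, the procedure amounts to a few minutes of handling and anaesthesia, with slowing ventilation and the start of a stress response, followed by spinal section. Kidney and muscle cells then lose their circulation and wait some minutes for freezing. Could follistatin mRNA change in that interval? Erasing a tenfold difference would require more than three half-lives of decay in kidney alone, or a comparable induction in muscle. Messenger half-lives are generally tens of minutes to hours, and the cells remain intact during prompt dissection, so the frozen RNA should closely represent the living state.

After extraction, each transcript enters a reaction containing the same total RNA. Muscle's lower yield per gram therefore no longer matters. Its cytoplasmic β-actin level may differ from kidney's, so that band serves best as a check on RNA quality and reverse transcription.

During PCR, the kidney template starts about 3.3 doublings ahead. Muscle could catch up if the kidney reaction reached plateau, but 35 cycles is stated to be mid-log, and the same amplicon should copy with similar efficiency in both. The ratio should thus reach the membrane largely intact, provided that the exposure is kept below saturation.

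The kidney should give a clearly stronger 292 bp band than muscle, roughly tenfold in signal and about equal to gonad. Muscle should show a faint band at the same position, possibly needing a longer exposure, while the water control remains blank.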